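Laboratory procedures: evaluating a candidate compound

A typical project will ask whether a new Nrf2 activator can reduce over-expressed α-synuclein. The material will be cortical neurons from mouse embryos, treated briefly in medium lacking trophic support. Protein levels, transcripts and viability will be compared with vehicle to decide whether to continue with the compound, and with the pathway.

The telling detail is that the cells are cortical neurons, which hold Nrf2 under epigenetic repression.

1. Establish that 16 hours of trichostatin A (TSA) increases Nrf2 mRNA, so that the candidate gets a fair test. Exclude astrocytes, which respond even when neurons cannot.

2. Make your benchmark 8 hours of 1 µM TSA followed by 24 hours of 250 nM CDDO-TFEA, because this reduces α-synuclein through Nrf2. The familiar 10 µM tBHQ cannot serve, as it yields no detectable reduction even after TSA.

3. Titrate the candidate against Srxn1 in astrocytes, and against Jun and survival in neurons, to separate activation from stress.

4. Run candidate and benchmark together after TSA. Add single-drug and Nrf2-knockout controls to attribute any effect.

5. Read α-synuclein, Hmox1, Nqo1, Jun and survival. Transcripts do not establish protein lowering, and tolerance with TSA needs checking.

If only the benchmark works, set the candidate aside and keep the pathway. Advance the candidate if it reduces α-synuclein without damaging neurons.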